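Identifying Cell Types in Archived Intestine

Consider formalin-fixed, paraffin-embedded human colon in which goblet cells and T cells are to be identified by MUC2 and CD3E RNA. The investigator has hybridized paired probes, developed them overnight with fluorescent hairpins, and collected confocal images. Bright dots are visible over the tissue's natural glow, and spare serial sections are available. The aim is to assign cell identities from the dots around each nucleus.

The customary recipe for hybridization chain reaction uses 60 nM of each hairpin overnight, but this can create spots where no target exists. Surplus hairpins probably adhere to tissue or polymerize untriggered, making negative cells look positive. A shorter reaction weakens the true spots, which must outshine autofluorescence. The most useful adjustment to try is therefore 6 nM, still overnight.

1. Calculate each stock volume as final concentration × final volume ÷ stock concentration. For 1,000 µL, take 2 µL of each of the four 3 µM hairpins and 992 µL of amplification buffer.
2. Heat the hairpins separately at 95 °C for 90 seconds, and cool them in darkness at room temperature for 30 minutes. Meanwhile, equilibrate the probed, washed sections in amplification buffer.
3. Mix the hairpins into the buffer, add 100 µL per slide, and coverslip. Leave for 12 to 16 hours in darkness at room temperature.
4. Wash for 5, 15, 15 and 5 minutes in 5× SSC with 0.1% Tween 20. Stain nuclei, quench autofluorescence and mount.
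5. Exclude cells that fluoresce in a dye-free channel, and count spots within expanded nuclear outlines.
6. Threshold each marker at the upper tail of its count distribution. Confirm in the images that positive cells have the expected shape and rarely carry both markers.

The advantage of 6 nM rests on one laboratory's report, and its size is unmeasured. Before committing specimens, run adjacent sections at 6, 20 and 60 nM, each with a no-probe partner, and include a section without hairpins to reveal autofluorescence alone. Adopt the lowest concentration that preserves detection in known positive cells.

This procedure is not validated for absolute molecule counts. For those, also test 60 nM for 45 to 90 minutes. Where an abundant transcript such as MUC2 remains unresolved, report integrated intensity.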